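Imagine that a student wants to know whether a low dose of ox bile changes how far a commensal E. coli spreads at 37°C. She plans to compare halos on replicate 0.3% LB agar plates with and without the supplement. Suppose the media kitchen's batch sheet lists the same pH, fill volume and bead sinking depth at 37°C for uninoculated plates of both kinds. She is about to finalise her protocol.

Question 1. When does using equal agar make such a comparison unfair?

It is unfair when bile softens the gel, as 0.1% bile salts can. The plates then differ in firmness as well as exposure.

Question 2. Does that apply here?

It does not. Beads sink equally at her dose and temperature, so the gels are equally firm. Extra agar would introduce a difference.

Question 3. How should she proceed?

She should keep 0.3% agar throughout, inoculate and incubate both sets identically, and report any difference in mean diameter as bile's effect on spreading.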